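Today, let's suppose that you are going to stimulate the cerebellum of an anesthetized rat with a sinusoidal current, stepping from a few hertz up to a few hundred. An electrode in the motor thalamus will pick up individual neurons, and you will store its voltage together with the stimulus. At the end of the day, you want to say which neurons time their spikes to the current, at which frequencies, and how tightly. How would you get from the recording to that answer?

Score every neuron twice at every frequency, once on its spike phases and once on those phases doubled.

To see why, picture each spike as an arrow on a clock face. The ordinary phase-locking value is the length of the average arrow. If half the spikes land at three o'clock and half at nine, the timing is perfect and the score is zero. Thalamic cells in this preparation often fire at two opposite phases, and the pattern dominates at 80–125 Hz, close to where entrainment is strongest. Pairwise phase consistency and the Rayleigh test suffer the same cancellation. Double the angles, though, and both groups point to six o'clock.

Now take the procedure in order. First, remove the stimulus artifact before detecting spikes. Subtracting a moving 40-cycle average is one workable way, whereas a notch at the stimulation frequency leaves harmonics behind.

Second, give each of the N spikes its phase θ and plot a histogram for each cell and frequency.

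Third, calculate PLV1 = |mean(exp(iθ))| and PLV2 = |mean(exp(2iθ))|. Keep both, because PLV1 suits the single peaks that dominate at low frequencies and above about 150 Hz.

Fourth, compare the larger score with 4.2/√N. That is twice the approximate 99th-percentile chance level, and it is a serviceable rule, though not proven to be the best. If neither score passes, report no detected entrainment at that spike count.

Fifth, see which score won. If PLV1 passes and is larger, use it. If PLV2 passes and is larger, call the response bimodal. Merely passing on PLV2 does not earn that name, since one sharp peak lifts both numbers.

Finally, inspect spike waveforms and leftover artifact across phases for the bimodal responses, because artifact or spike loss can mimic the shape. Without raw recordings, give both scores and mark those responses as unchecked for artifact. With them, repair and rescore any contaminated recording, and report PLV2 as the locking strength for the clean bimodal ones.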